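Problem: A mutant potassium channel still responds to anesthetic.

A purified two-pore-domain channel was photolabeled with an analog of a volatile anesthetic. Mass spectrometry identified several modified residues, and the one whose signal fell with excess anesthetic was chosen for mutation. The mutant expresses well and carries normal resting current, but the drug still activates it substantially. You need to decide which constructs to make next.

Likely causes: The mutation may have missed the pocket, or a second site may have been filtered out. Real sites can stay labeled despite a 100-fold excess of parent, possibly through tighter probe binding or shared occupancy.

Remedy: Recover all confident adducts, and treat unobserved regions as untested. Titrate the probe over its active range, such as 3, 10, 30 and 100 μM, plotting labeled/(labeled + unlabeled) peak area. Favor curves that rise early and flatten, whatever their height. Replicate competition with the least probe you can measure.

Rank protected, early-labeling sites first and nonsaturating sites last. Between them, keep reproducible, early-labeling, unprotected sites as unresolved, and pursue those backed by structures, simulations or functional data. Demote sites in domains the drug effect does not need.

Dock probe and anesthetic in the activated state, searching one or two helical turns (5–11 Å) from each adduct. Mutate lining residues, then measure resting current and activation.

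Caution: Evidence for overlooked sites is thin, and some unprotected adducts are nonspecific. Confirm that your criteria keep any known site.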